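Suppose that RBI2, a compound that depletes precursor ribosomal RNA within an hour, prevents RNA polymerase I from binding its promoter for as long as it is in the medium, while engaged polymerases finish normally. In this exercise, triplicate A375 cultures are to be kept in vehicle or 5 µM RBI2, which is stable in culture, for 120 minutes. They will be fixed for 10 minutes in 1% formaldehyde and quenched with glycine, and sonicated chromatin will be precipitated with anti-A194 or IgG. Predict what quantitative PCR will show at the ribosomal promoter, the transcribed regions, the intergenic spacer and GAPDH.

Anti-A194 reports where polymerase I sits, so I need to know how quickly the gene empties once loading stops. At roughly 50 to 100 nucleotides per second, a polymerase crosses the 13 kb unit in a few minutes. Two hours is ample for complete run-off.

Could fixation treat the two conditions differently? If I washed the drug away and left the cells unfixed for several minutes, polymerase could reload. Nothing here requires that delay, however, and adding formaldehyde directly to the medium keeps RBI2 present while crosslinking halts transcription.

I also wonder whether emptied ribosomal chromatin might shear or dissolve differently. Expressing each signal as a percentage of its own input corrects most of that, and any remainder should be small beside the loss of densely packed polymerases.

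In vehicle, I expect strong enrichment over IgG at the promoter and throughout the transcribed regions. With RBI2, both should fall sharply towards IgG background, including the 3′ end, with no promoter pile-up or remaining downstream wave. The intergenic spacer should stay low in both conditions, and GAPDH, which polymerase II transcribes, should remain at background.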